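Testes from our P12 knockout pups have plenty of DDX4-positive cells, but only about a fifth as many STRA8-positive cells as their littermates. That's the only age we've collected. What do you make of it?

My best bet is that germ cells are present but too few are differentiating and entering meiosis. STRA8 marks differentiating spermatogonia and preleptotene spermatocytes responding to retinoic acid, so the defect could lie at either step. One age cannot separate a block from a delay, though, and STRA8 expression is patchy along the tubules, so sampling could exaggerate the difference.

I would first recount the existing material, using at least three pups per genotype and 50 or more round tubules each from well-spaced sections. Score both the fraction of positive tubules and STRA8-positive cells per tubule, with SOX9-positive Sertoli cells as a reference. Check body and testis weights if you have them, since runted pups often lag.

The most informative next stain is SYCP3 with gamma-H2AX, because normal P12 testes contain many leptotene and zygotene cells. Add PLZF and KIT on adjacent sections. Plentiful PLZF cells with few KIT-positive spermatogonia point to failed differentiation, whereas normal KIT-positive numbers with few spermatocytes point to meiotic entry. If spermatocytes are abundant, you are more likely seeing reduced STRA8 expression or a shift in timing. TUNEL will show whether cells are also dying.

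Then collect P8, P15 to P16, P21 and eight-week animals. A delay should catch up, with pachytene cells and spermatids appearing late, while a block persists. Include the adults, because some defects affect only the first wave. Fix one testis and freeze the other for RNA.

If differentiation is blocked, give retinoic acid and examine STRA8 about 24 hours later alongside vehicle controls. Rescue suggests a problem with retinoic acid supply, while no response suggests that the germ cells cannot respond to it.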